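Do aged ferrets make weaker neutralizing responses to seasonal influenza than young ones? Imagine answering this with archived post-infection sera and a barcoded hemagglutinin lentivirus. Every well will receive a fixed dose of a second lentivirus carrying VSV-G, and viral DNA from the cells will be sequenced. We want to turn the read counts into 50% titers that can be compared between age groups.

Begin with what produces the counts. Without serum, let the test virus yield A copies of DNA and the standard yield B. Serum leaves a fraction f of the test infection and a fraction g of the standard infection. Recovery and sequencing multiply both by a factor k that differs between wells.

The reads are therefore kAf and kBg. Dividing removes k and leaves Af/(Bg). Dividing again by the no-serum ratio, A/B, gives:

Apparent fraction infectivity = f/g.

This equals the desired f only when g is 1. If serum halves the standard's infection, apparent infectivity doubles, and true 50% neutralization looks like none. If g differs by age, the calculation can create or conceal an age effect. Deeper sequencing cannot help, because the ratio never separates f from g.

The customary analysis simply sets g to 1. Yet ferret sera are reported to lower VSV-G lentivirus infection, while lentivirus with the RdPro envelope appears to escape. We must therefore measure g, which leads to these steps.

1. Take RdPro as the initial candidate, unless VSV-G is the only stock available.
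2. Select two or three sera covering both ages, and prepare them as for the comparison, because g might depend on treatment.
3. Titrate them against the candidate alone, in duplicate on one plate, beginning with the most concentrated serum planned. Include no-serum wells.
4. Using a direct readout of infection, calculate g as the signal with serum divided by the signal without it.
5. Retain the candidate if g stays near 1 everywhere. If it falls, measure the other envelope. If both fail, assess cell viability and divide by neither.

A new serum source or preparation requires a new measurement of g. For this comparison, use the envelope with g near 1 in both age groups, spiked to about 1% of the viral DNA recovered without serum.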